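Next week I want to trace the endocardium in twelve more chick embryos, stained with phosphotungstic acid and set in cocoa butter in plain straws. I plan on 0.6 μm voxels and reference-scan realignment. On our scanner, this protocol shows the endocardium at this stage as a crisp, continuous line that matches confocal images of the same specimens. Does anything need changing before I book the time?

Fragile tissue and submicron voxels make me think about shielding. An embryo in a bare straw can give soft edges, extra membrane collapse and a weak endocardium, probably because the source warms it. Realignment only moves whole images, so it couldn't rescue a layer that changed shape. If I were losing that layer, or starting with no idea how the setup performed, I would put three layers of aluminised Mylar round the straw.

But our plain straws already give me the layer I need, and confocal agrees with it. That agreement matters, because a sharp line alone could be a membrane that had settled in the wrong place. Whether a wrap works by reflecting heat or by filtering the beam, I have no shortfall for it to fix. I would be resetting exposures and spending spare embryos to obtain a tracing I can already make.

The stage, stain, mount and scanner are all staying the same. I'll seat each straw firmly, scan it unwrapped and apply the usual reference-scan correction. I'm booking all twelve.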